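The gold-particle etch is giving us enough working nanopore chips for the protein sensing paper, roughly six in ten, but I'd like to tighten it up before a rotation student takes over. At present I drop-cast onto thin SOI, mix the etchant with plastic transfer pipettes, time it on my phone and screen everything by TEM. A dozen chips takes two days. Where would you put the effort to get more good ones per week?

I'd put the effort into screening and batch size, since TEM is probably your bottleneck. Raising yield to 80% gains about two chips per dozen, while doubling the batch gains seven.

- Screen electrically once the membranes are open. Wet with alcohol, exchange into 1 M KCl, and record conductance and noise. Set pass limits using known good chips, then reserve TEM for two per batch and those needed for the paper, since conductance can't distinguish one pore from several smaller ones.
- Etch 24 chips together in a PTFE carrier, moving it straight into a large rinse bath so they all get the same time.
- Standardize deposition by fixing the colloid lot, dilution, drop volume and delay after cleaning. Try spin coating if you see drying rings or clumps.
- Measure the etchant by mass or with an HF-compatible dispenser, adding fresh peroxide just before use. That small volume is where transfer pipettes hurt most.

Phone timing is accurate enough, but a dedicated timer keeps contaminated gloves off your phone.

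Before the handover, sort your existing TEM rejects into no pore, multiple pores, oversized, slit-shaped and broken, and tackle the largest group. If that's slits, try about 20 mM peroxide with the HF kept concentrated, since excess peroxide can drive gold sideways in thin SOI. Keep the current recipe for the paper, and have the student run one supervised batch from your written protocol after HF training.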